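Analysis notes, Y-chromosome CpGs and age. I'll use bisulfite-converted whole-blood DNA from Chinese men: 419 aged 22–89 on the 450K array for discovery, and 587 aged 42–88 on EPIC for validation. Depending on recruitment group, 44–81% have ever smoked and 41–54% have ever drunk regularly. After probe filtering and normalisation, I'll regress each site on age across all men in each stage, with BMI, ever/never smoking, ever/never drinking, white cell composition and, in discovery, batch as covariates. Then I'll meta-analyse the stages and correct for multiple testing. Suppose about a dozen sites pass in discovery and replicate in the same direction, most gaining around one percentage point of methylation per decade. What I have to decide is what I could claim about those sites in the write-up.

My first thought is that smoking and drinking could track age, since habits differ between generations. Both are already in the model, though, so only residual differences in dose or cessation remain. A slope of one point per decade amounts to roughly five to seven points across these age ranges. Residual exposure would have to shift these particular sites by that much, and follow age similarly in both stages. That is a large effect even for smoking-responsive CpGs, so I doubt it explains a dozen sites, and I see no need to restrict the analysis to abstainers.

I also wonder about mosaic loss of Y, which rises with age. But methylation is a ratio measured on the Y chromosomes still present, and cells lacking Y mainly reduce total signal. Background or cross-hybridisation then matters slightly more. As a rough estimate, losing a tenth of the signal at a well-behaved probe would move the value by less than half a point, and most men will have lost less than that. I can check the hits against total Y intensity, but I expect them to hold.

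So I can claim that these Y-linked CpGs show modest, replicated associations with age in Chinese men's blood, mostly gains of about one percentage point per decade, after adjustment for the listed covariates. I'll report each stage alongside the pooled estimate, noting that validation covers ages 42–88. Because the data are cross-sectional, I'll describe differences with age without claiming measured change within individuals or functional consequences.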